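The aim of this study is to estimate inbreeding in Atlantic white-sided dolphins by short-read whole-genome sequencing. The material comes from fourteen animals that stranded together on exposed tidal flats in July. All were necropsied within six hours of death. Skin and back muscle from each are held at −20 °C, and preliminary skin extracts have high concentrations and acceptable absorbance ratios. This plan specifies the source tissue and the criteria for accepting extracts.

Tissue choice needs special care when carcasses have mummified in the open. Their skin can yield abundant but fragmented DNA, probably through prolonged exposure, and frozen deep muscle may be more intact. Evidence for that advantage is inconsistent, so anyone with such carcasses should confirm it on paired extracts. Our animals were sampled within six hours of death, long before drying or weathering could have that effect. We will therefore use skin, which normally provides the best yield and purity and good integrity in fresh animals.

Skin from each dolphin will be digested overnight and extracted with the same kit. As routine quality control, we will measure concentration by fluorometry, purity by absorbance, and integrity by automated electrophoresis. Each value will be compared with the provider's corresponding requirement. Extracts that meet all three will proceed to standard library preparation, and any that fall short will be repeated from a second piece of skin. The muscle will remain in the archive, and no additional sampling is required.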